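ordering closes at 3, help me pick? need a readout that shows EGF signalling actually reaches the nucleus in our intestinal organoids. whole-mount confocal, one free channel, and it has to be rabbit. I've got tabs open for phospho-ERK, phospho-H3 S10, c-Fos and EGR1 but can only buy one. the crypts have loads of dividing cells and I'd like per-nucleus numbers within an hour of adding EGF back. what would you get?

Get EGR1, ideally a rabbit monoclonal with convincing immunofluorescence images in your species. It's nuclear, strongly induced by ERK within an hour, and shows that the signal has changed gene expression, so it suits both your question and per-nucleus measurements.

I'd rank the others this way:

1. c-Fos is a close second with similar timing. Buy it instead if EGR1 is out of stock or the c-Fos antibody has clearly better validation in tissue or whole mounts.
2. Phospho-ERK is better if you need a response at 5 to 15 minutes. However, it's pulsatile, sensitive to fixation delays and also cytoplasmic, which makes nuclear measurements harder in packed epithelium.
3. Phospho-H3 S10 is the poorest fit, because mitotic cells in your crypts will dwarf the small EGF response.

For the first run, wash out EGF overnight, keeping R-spondin and Noggin, then add back 50 ng/mL and fix at 0, 30 and 60 minutes. Expect the clearest signal at 60. Spike EGF into the existing medium and give controls the same volume of vehicle, since fresh medium and handling can induce EGR1 themselves. For the same reason, fix directly in the well with 4% PFA for about 30 minutes, before any Matrigel recovery. The domes may loosen, so collect with BSA-coated tips.

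Permeabilize in 0.5% Triton and incubate overnight at 4 °C, starting at the datasheet's dilution. Segment on your nuclear stain, keep settings fixed, compare nuclei at similar depths, and summarize per organoid.

Include one well given 100 nM trametinib an hour before EGF to show that induction depends on MEK. If the no-EGF control is already bright, the organoids' own EGFR ligands are the likely cause, and a few hours of 1 µM gefitinib in a separate well should reveal the true baseline.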